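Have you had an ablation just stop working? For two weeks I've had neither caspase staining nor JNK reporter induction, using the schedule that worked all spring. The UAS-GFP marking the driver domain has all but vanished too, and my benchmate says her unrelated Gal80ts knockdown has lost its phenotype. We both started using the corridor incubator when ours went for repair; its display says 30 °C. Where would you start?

Start with the incubator, which is almost certainly running cooler than it claims. Losing GFP as well as two unrelated phenotypes suggests Gal80ts is still repressing Gal4.

Put a trusted thermometer in a vial of water on your shelf, ideally with a logger overnight to catch door openings or a programmed night cycle. You want a steady 29 to 30 °C. Meanwhile, shift sibling larvae in a verified 30 °C water bath. GFP returning within a day settles it, and if it doesn't, check the stocks and reset the cross.

Use the bath until the incubator is recalibrated, keeping the water above the food line. Treat both of your experiments since the move as uninduced or partly induced, and repeat them.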